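When does subtracting a control remove a real effect? In tests of light-activated disinfectant coatings, bare roughened plastic can take many bacteria out of suspension, probably by adhesion. Coated plastic removes few in darkness, so subtracting the bare result understates the killing. The control has contributed an effect of its own.

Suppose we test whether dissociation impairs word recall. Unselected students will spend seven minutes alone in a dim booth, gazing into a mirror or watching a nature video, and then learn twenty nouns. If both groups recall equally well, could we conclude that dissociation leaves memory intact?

We could not. The video, like the bare plastic, is a baseline with its own activity. Passive, solitary viewing in dim light raises depersonalization/derealization (DPDR) in average and high dissociators, so equal recall could mean equal impairment. A coating can be compared with itself unlit, but gazing has no such off switch, so we need a different activity.

1. Have controls read a factual article for seven minutes in the same booth and lighting. This appears to change DPDR little, although absorption can still rise.
2. Measure trait dissociation on another day.
3. Rate DPDR and absorption separately at baseline, after the seven minutes, and after recall.
4. Interpret equal recall only if DPDR rose with the mirror and stayed steady in controls.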